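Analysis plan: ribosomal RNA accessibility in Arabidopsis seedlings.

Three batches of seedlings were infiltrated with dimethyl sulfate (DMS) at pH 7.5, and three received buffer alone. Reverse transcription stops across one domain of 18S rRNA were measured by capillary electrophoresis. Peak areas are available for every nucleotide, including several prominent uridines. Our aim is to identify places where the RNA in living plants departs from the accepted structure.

Before any masking, we will list uridine stops that reproducibly exceed untreated controls and retain them in the published profile. They may mark pseudouridines, so reading them directly as structural departures could mislead. Only A and C will supply folding restraints.

Because this association has not held consistently across laboratories, we will test each candidate on DMS-free RNA by CMCT treatment, alkaline reversal and primer extension, alongside a control omitting CMCT. Persistent CMCT-dependent stops will indicate probable pseudouridine. Negative sites may reflect local environment, and unscorable sites will retain both explanations.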